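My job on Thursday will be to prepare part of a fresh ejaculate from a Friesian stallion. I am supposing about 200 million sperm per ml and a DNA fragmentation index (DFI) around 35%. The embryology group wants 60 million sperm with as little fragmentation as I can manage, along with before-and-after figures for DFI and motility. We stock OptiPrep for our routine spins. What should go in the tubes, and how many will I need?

I could catch the sperm on our usual 40% cushion, but I would be handing over nearly the same DFI. Dead and fragmented cells float there with the healthy ones, and passing them through 20% first doesn't change that. The division I need comes at 30% iodixanol, where most good sperm rise and most damaged ones sink. I will therefore start the cells in 30%, with a lighter layer above and a heavier one below.

Yield decides the number of tubes. Ordinary semen would give me slightly more than half its sperm, at about a third of the initial DFI. With fragmentation this high, I can still expect a DFI near 5%, but should budget on only a fifth of the cells. Each tube takes 0.5 ml of raw semen, or 100 million sperm, so it should return about 20 million. Three tubes would leave no margin, so I want four.

I will make the 40% solution from 6 ml of the 60% stock and 3 ml of isotonic buffer, and reverse those amounts for the 20%. After saving a baseline sample, I will add 2.5 ml of warm extender to 2.5 ml of gel-free semen, then mix in 5 ml of stock to reach 30%.

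Each 15 ml tube gets 2 ml of 40% at the bottom, 2 ml of semen mixture next and 2 ml of 20% on top. The spin is 1,000 × g for 20 minutes at room temperature. Afterwards I will clear away the surface band and draw off the middle one without stirring up the cells on the cushion, since that would put the damage back.

I will run four tubes, pool their 20%/30% interfaces, and measure count, motility and DFI on that pool for the handover.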